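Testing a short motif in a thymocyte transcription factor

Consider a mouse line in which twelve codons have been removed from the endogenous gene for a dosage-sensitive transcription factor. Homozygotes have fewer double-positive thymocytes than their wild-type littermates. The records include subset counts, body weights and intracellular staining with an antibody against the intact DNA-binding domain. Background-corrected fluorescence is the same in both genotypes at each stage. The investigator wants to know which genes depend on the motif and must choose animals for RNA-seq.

Compare the homozygotes with their wild-type littermates. Sort the same thymocyte stage from several animals of each genotype, balance sex and preparation day between the groups, and test for differential expression with each mouse as one replicate.

This design can mislead when a deletion removes a region through which a factor restrains its own gene. The mutant protein may then accumulate to two or three times its usual level, and the surplus can conceal part of its weakness even in visibly affected animals. In that case, one places the deletion over a null allele and uses whichever mutant genotype has protein closest to normal.

Here the staining has already settled the matter. The antibody recognizes a region present in both proteins, the cells were matched for stage, and the corrected signals are equal. The ratio of mutant to normal protein is therefore about one, leaving no surplus to compensate. Removing one copy would cost breeding time and could introduce a shortage of protein. Interpret the homozygous results as the effect of losing the motif at normal dosage.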